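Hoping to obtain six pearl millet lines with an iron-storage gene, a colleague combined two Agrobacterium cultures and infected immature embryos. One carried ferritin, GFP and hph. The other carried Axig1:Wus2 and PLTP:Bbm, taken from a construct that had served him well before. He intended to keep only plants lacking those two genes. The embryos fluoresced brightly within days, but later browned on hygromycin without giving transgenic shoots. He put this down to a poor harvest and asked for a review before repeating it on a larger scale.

The repeat should wait until he has changed the Wus2 promoter. His fluorescence shows successful delivery and nothing more. A cell that receives only ferritin needs WUS from surrounding cells to start an embryo. The weak Axig1 promoter makes enough for the cell carrying it, which explains its earlier service, but probably too little for others. Extra embryos would face the same shortage.

The revised attempt should run as follows.

1. Use a morphogene vector in which the strong maize PLTP promoter drives both Wus2 and Bbm. Having it on Bbm alone seems not to be enough.
2. Grow the two vectors separately in thymidine-auxotrophic LBA4404 containing an accessory virulence plasmid. Adjust both suspensions to OD550 0.7, with 200 µM acetosyringone and 0.005% Silwet.
3. Blend ferritin and morphogene suspensions 9:1, and immerse 1.5–2 mm embryos for five minutes. Treat control embryos with each suspension singly.
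4. Allow seven days of co-cultivation in the dark at 24°C, followed by a seven-day rest.
5. Select during maturation, starting from 20 mg/L hygromycin and confirming that dose on uninfected millet. Root the shoots without antibiotic selection.
6. Genotype for ferritin, hph, Wus2 and Bbm. Reject plants lacking the trait, and expect also to lose up to half of the rest for carrying morphogenes.
7. Compare siblings by adaptor-ligation PCR of their T-DNA junctions, alongside a wild-type sample. Simply counting plants can more than double the apparent number of events.

For planning, divide the events wanted by the usable events per embryo and double the answer. Six divided by 0.10, then doubled, gives 120 embryos. That rate is borrowed from sorghum, and millet may give considerably less, so he should recalculate after one batch. The promoter is also only the likely culprit. Including the old vector on some embryos from the same harvest would help distinguish a vector problem from poor material.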